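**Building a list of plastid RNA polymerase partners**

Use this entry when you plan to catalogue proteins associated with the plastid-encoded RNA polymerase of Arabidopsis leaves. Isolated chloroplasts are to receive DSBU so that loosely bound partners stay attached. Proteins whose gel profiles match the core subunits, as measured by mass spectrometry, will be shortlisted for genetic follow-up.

1. Incubate the chloroplasts in 1 mM DSBU for 2 hours at room temperature to fix contacts.
2. Solubilize for 20 minutes at room temperature in 1% SDS. This unconventional choice matters most. The customary digitonin releases ever less protein as DSBU pretreatment increases, a penalty absent when extracts are linked afterward. SDS gives more protein and cross-links at 2–9 MDa than mild detergents, although confirmation is still needed.
3. Separate on a large-pore gel without Coomassie, adding 0.1% SDS to the cathode buffer. Analyze even pale lanes, because SDS weakens staining.
4. Assign apparent masses only. The cross-linked polymerase runs in SDS at roughly eight or nine times its accepted 1 MDa, which may reflect slowed movement instead of extra partners.
5. To check, add SDS to cleared digitonin and dodecyl maltoside extracts, and run them beside the direct SDS extract and a DSBU-free SDS control. Extra DSBU-dependent heavy material in the direct extract favors better recovery, while matching patterns favor altered migration.
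6. Shortlist proteins that track the core subunits, putting those cross-linked to them first.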